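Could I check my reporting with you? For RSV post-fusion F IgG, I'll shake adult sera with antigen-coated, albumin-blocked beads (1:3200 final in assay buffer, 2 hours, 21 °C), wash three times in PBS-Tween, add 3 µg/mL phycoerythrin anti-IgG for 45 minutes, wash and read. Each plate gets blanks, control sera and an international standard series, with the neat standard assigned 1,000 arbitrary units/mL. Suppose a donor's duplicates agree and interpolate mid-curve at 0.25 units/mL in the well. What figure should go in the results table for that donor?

Your donor's IgG is diluted, partly captured on the beads, washed and then detected with phycoerythrin. Some stays in solution and some is lost in the washes, but the standard goes through the same steps, so the curve already accounts for those losses. They would only bias the result if the donor's antibodies behaved very differently from the standard's. That is unlikely to matter much when you compare adult serum with pooled adult serum in the middle of the curve. Nonspecific binding to the beads or albumin should also be small at this dilution beside a typical adult's anti-F response.

The step that could change the number substantially is the dilution bookkeeping. Your 0.25 units/mL is the concentration in the well, read against a standard whose neat value is 1,000 units/mL, so it needs multiplying back once. Because 1:3200 is the final dilution, it already includes the bead suspension, and the later detection and reading volumes add no further factor. As a check, the standard at 1:3200 would contain 0.3125 units/mL, and your donor gives 80% of that.

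Enter 800 arbitrary units/mL of serum for post-fusion F IgG, from 0.25 × 3,200. Add a footnote naming the international standard and stating that you assigned it 1,000 arbitrary units/mL, so that nobody mistakes the figure for international units of neutralising activity.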